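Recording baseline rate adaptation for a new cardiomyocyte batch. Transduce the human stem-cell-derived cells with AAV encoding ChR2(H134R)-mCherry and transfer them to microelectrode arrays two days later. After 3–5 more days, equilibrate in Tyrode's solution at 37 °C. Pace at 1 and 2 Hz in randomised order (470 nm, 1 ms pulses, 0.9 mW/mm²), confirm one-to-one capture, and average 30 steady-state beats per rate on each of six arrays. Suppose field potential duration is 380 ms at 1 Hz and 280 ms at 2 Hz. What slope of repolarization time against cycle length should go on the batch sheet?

ChR2(H134R) opens during the 1 ms flash and closes with a time constant of roughly 10–20 ms, towards the faster end at 37 °C. To distort repolarization, appreciable current would have to persist for hundreds of milliseconds, but it is essentially gone within 100 ms. The channel also reverses near 0 mV, so it passes little current during the early plateau, and the same pulse is used at both rates. The measured durations can therefore be used as they stand.

The cycle lengths are 1000 and 500 ms, giving (380 − 280)/(1000 − 500). Record a slope of **0.20 ms/ms**, or 20 ms of field potential duration per 100 ms of cycle length, between 1 and 2 Hz.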